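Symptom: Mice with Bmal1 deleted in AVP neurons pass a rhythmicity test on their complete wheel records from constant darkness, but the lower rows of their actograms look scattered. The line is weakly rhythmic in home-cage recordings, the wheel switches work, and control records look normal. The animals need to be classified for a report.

Likely cause: Most such mutants lose rhythmic running after around 10–20 days in darkness, even though home-cage rhythms usually persist. Early cycles can make the complete record significant.

Remedy: Collect about four weeks. Test equal opening and closing windows per mouse by chi-square periodogram, provided controls pass at that length and mutants still run enough. State the fraction rhythmic for each window and assay. Because this pattern is not found consistently across laboratories, verify it with simultaneous motion or temperature recording. Do not infer a stopped clock from running alone.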